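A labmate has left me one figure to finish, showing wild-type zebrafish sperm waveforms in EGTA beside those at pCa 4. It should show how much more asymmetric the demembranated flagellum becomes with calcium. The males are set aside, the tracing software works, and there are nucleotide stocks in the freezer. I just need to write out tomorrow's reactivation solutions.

I must resist being generous with ATP. It would give me quicker flagella but fewer of them, and by 150–200 µM possibly an empty calcium panel, even with movement in EGTA. I'll start with 50 µM ATP and add 50 µM ADP to keep beat rates similar between cells. The ceiling isn't firmly established, so I'll also score the fraction beating at 100, 150 and 200 µM ATP in both solutions. Both panels will use whichever dose sustains the most regular beaters at pCa 4. A slow beat is still traceable.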